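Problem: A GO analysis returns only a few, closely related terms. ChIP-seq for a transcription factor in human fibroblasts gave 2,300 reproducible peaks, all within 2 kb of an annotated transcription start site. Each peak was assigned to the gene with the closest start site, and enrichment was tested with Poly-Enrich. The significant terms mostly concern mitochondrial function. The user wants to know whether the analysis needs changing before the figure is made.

Diagnosis: A short list can result from poor gene assignment when many peaks lie far from promoters. Enhancers can act across intervening genes, so proximity misses some targets, and keeping only peaks with cataloged links throws away real signal. Such data call for enhancer-gene links where available, with the nearest gene for every remaining peak.

Here, however, every peak is within 2 kb of a start site. Peaks within 5 kb go to the nearest gene even when an enhancer map is used, so adding one would return the same assignments. No peaks have been discarded, and Poly-Enrich already adjusts for the amount of sequence assigned to each gene.

Action: Keep the nearest-gene analysis. Report the terms that pass FDR < 0.05, along with the genome build and annotation version. Related GO terms share many genes and often reach significance together, so group them in the figure for readability. Describe the result as enrichment of binding at the promoters of genes involved in mitochondrial function.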